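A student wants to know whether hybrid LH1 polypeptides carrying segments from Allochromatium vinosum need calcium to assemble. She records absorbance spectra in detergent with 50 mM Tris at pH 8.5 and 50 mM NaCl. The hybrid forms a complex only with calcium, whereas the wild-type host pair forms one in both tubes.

**What should she change before concluding anything?**

She should omit NaCl and repeat both tubes near 0.02 M ionic strength. From I = ½Σcz² (c is molarity, z is charge), hers is 0.065 M, which can abolish weak calcium-free assembly.

**Would wild type succeeding in phosphate settle it?**

No. Standard phosphate is higher still, about 0.12 M, and wild type tolerates conditions that fragile hybrids cannot.

**Is the salt limit universal?**

No. Evidence is sparse, so she should raise salt gradually and report any absence only for the conditions tested.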